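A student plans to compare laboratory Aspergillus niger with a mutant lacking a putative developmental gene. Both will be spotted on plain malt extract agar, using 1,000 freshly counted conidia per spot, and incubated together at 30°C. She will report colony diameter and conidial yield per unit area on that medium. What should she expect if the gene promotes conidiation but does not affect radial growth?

Unequal inocula are the usual worry, but counting the spores deals with that. A subtler concern is the use of a single unchallenged condition, which can conceal a defect in any process that is idle there. Thus a drug's suppression of stress granules goes unseen in unstressed human cells, which have hardly any. In this fungus, sclerotia pose that difficulty: they are essentially absent on ordinary agar, but abundant on malt extract with 1% Triton X-100.

Her measurements, however, are diameter and conidial yield. The parent grows and sporulates freely on plain malt extract agar, and detergent-free plates are the proper place to measure both.

She should run the comparison as planned, measuring the colonies at the same age before harvesting and counting their spores. If her hypothesis holds, diameters will be similar and the mutant will yield fewer conidia per unit area.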